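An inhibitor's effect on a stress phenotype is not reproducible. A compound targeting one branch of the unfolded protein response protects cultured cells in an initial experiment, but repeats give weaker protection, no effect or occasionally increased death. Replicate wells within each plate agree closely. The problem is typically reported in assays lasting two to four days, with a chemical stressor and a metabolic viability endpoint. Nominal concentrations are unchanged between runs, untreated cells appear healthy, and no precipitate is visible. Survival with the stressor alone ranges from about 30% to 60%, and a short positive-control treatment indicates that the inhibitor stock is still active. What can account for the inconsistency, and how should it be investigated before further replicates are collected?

The likeliest cause is variation in stress severity between runs. UPR signaling can be protective or lethal depending on intensity and duration, so inhibition can help at one level and harm at another.

- Standardize seeding density, passage range, serum lot and treatment timing, and use single-use stressor aliquots.
- Cross five stressor doses with three inhibitor doses, including vehicle and inhibitor-only controls, at two densities. A benefit that reverses with severity supports this explanation.
- Count live and dead cells alongside the metabolic assay, since altered metabolism or proliferation can mimic protection.
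- Confirm target inhibition at the endpoint, and replenish the compound if it fades.

First, plot protection against stressor-only survival for existing runs. Then fix the conditions and compare full dose-response curves across independent repeats.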